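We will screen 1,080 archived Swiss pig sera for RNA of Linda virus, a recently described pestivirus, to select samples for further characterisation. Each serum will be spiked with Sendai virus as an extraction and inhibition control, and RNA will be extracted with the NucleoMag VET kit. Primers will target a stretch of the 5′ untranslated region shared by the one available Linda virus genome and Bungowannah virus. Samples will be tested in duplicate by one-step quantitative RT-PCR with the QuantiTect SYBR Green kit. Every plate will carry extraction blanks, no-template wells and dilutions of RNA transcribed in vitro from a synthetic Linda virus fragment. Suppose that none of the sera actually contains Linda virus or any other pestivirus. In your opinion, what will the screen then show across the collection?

With no pestivirus present, I have to ask what else could make these wells fluoresce. SYBR Green reports any double-stranded DNA, and there is no probe to demand the right sequence. Primers lacking a target can form dimers or misprime on pig nucleic acids, particularly during the low-temperature reverse transcription step. Hot-start chemistry reduces this without abolishing it. Across 2,160 reactions, even an illustrative rate of 1% would give about twenty signals, and primers constrained by just two genomes leave little room for optimisation.

Would the controls expose this? No-template wells reveal dimers, but neither they nor the extraction blanks contain the serum's nucleic acids, so both can stay clean while samples amplify. Duplicates help with random events, but mispriming on something in a particular serum can repeat. Sendai recovery only shows that extraction and amplification worked.

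I also consider carryover from the synthetic standard, which would give a product with the correct melting temperature. With separate handling, that should be much rarer than nonspecific amplification, and the blanks would flag widespread contamination.

I therefore expect mostly negative sera plus a minority with weak, late signals, roughly beyond cycle 33 to 35, some in only one duplicate. Their frequency cannot be predicted without running these primers, but a completely flat screen is unlikely. I would compare every melting curve with the standard's, check candidate product sizes, and require sequencing or a probe assay outside the synthetic fragment before calling any serum positive. None should survive that confirmation.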